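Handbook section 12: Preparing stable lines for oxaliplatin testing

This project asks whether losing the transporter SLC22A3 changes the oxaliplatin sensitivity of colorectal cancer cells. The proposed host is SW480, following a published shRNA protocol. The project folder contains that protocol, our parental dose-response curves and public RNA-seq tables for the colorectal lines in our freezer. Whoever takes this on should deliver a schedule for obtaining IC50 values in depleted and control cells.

1. Leave the dates open until expression is established. A protocol can be published for cells with almost no target, and an unchanged IC50 there says nothing about the transporter.
2. Extract untreated and vehicle samples from several unrelated studies per line, because these were not chosen to support a claim about SLC22A3.
3. Calculate parts per million as 1,000,000 × gene value / protein-coding total. Include TBP, since zeros matter only when modestly expressed genes register well.
4. Replace any host that is consistently under about one part per million. Agreement among independent datasets outweighs one functional report, and switching now can save months.
5. Test our stocks, which may differ from others. Use intron-spanning qPCR with positive, no-template and no-reverse-transcriptase controls, plus an antibody validated on positive and negative lysates. Record raw Cts, because fold changes conceal faint baselines. Values near 35, or five or more cycles after TBP, are approximate warnings.
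6. Schedule dosing only in a clearly expressing host. Require protein loss, concordant hairpins and rescue, because off-target effects can also shift an IC50.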